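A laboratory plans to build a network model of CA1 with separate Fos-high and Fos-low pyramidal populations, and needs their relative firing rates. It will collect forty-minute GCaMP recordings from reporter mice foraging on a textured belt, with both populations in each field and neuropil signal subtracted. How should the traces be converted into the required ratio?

Any conversion will compare two populations through a stand-in for the quantity wanted. Where a stand-in also grows with some incidental characteristic, the population richer in that characteristic is overrated. Bacterial colonies ranked by their halos on oil-misted agar illustrate this: a highly active surfactant can leave a small halo, probably because it is too insoluble to spread far.

A spike likewise counts only to the extent that it shows. In slices, and by an unknown mechanism, Fos-induced CA1 cells show smaller calcium transients per spike than non-induced cells, while kinetics and intrinsic electrophysiology are similar. A single conversion would probably leave the model's Fos-high population too quiet, and might assign equal rates to cells that fire unequally.

No established correction can be borrowed, so the laboratory must measure its own. Using the same indicator and expression method, it should image neighbouring cells of both types while driving known spike counts and bursts in current clamp. Integrated signal per spike in Fos-high cells, divided by that in Fos-low cells, gives a factor g. For roughly linear responses, the estimated firing ratio is the high-to-low ratio of integrated ΔF/F per second divided by g. The model should then be run across the range of ratios that variation among animals and spike counts allows.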